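A snail neuron in a dish depolarises when given a nitric oxide donor, but the same type of neuron in its ganglion barely stirs. The surrounding tissue releases that messenger itself, probably to saturation, and stopping its production restores the donor's effect.

I also read about bacterial translation mixtures built to depend on a newly made kinase. Leave out the purified kinase and its activity persists, having come in with other proteins. Both times, "none added" turns out to be far from "none received".

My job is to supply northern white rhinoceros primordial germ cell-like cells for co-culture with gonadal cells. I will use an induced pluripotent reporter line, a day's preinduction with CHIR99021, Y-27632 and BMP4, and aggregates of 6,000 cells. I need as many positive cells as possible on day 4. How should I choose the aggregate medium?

I would also be adding something that has another way in, and that tends to raise the baseline and shrink the benefit. My preinduction is probably the counterpart of the ganglion or the impure protein. If I regarded BMP4-free wells as blanks, I could throw away my richest harvest. Unlike those researchers, I have no reason to remove the other source, since specification depends on BMP and I want the cells.

Neither reading predicts harm, but following BMP4 and a WNT agonist with more BMP4 can lower induction. That is known from only one line, so I must test mine. I'll hold the other additives fixed and compare 0, 5, 50 and 200 ng/ml. Zero gets full replication as a production candidate, and will never be my negative control. I'll gate on undifferentiated and reporter-free cells, check germ cell markers, and scale up the dose giving the most positive cells per aggregate.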